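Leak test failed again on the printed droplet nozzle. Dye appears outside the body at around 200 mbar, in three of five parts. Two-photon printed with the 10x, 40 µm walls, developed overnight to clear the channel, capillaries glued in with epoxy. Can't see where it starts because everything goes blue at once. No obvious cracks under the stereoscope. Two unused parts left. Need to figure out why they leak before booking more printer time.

My best bet is the epoxy joints. Flush a failed part, submerge it in water with a drop of detergent, block the outlet and slowly raise the air pressure under the stereoscope. Bubbles may need well over 200 mbar, but their position should identify the cause:

1. Bubbles at a capillary mean poor bonding. Rinse with fresh isopropanol, dry thoroughly, reglue and cure fully.
2. Bubbles along a line suggest a stitching seam. Increase block overlap or print within one field.
3. Scattered bubbles suggest underexposed walls, weakened by overnight development. Tighten hatching and slicing, and shorten development by flushing the channel. If they follow the layers, try finer slicing before more power, since even overlapping layers may bond weakly.

If it's unclear, coat only the joints with epoxy and retest. Save both unused parts until you have a fix. For leaking walls, a thin external epoxy coat may spare you reprinting.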